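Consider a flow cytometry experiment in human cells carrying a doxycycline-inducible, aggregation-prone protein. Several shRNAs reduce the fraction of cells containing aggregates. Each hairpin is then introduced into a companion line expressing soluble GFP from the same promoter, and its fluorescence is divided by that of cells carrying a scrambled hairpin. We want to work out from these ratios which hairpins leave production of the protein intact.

Let N be the background-subtracted fluorescence per cell in induced, otherwise untreated cells. A candidate hairpin leaves a fraction h of this, so the cytometer reads hN. The scrambled hairpin also enters the silencing machinery and may repress a partly matching host gene needed for expression. It therefore reads cN, where c need not be 1.

The reported ratio is R = hN/(cN) = h/c, which gives h = cR.

Thus R = 1 shows only that h = c. Accepting R ≥ 1 − t, for a tolerance t, admits true losses up to 1 − c(1 − t). If c were 0.7 and t were 0.1, a hairpin could remove 37% of expression and pass. Replication sharpens R but never separates h from c.

The essential step is therefore to measure c. Run untreated cells, the scrambled hairpin and an unrelated control hairpin together, with equal doxycycline and matched vector doses. Prefer controls with no 19-nucleotide transcriptome match on either strand, although shorter matches can also act. Estimate each control's ratio to untreated cells, with a confidence interval from independent experiments. Record intensity as well as percent positive, since a dimmed cell can remain inside the gate.

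If both ratios are close to 1, well within t, no correction is needed. If they are equally low, suspect the treatment in general and keep dose-matched controls as the baseline. If only the scrambled hairpin is low, replace it, use cR provisionally, and retest the retained candidates in both lines, because its off-target may also alter aggregation.

Finally, titrate doxycycline to find the smallest expression loss that changes aggregation, and set t below it. Confirm candidates with non-overlapping hairpins, rank them by remaining expression change, and require the calls to hold against either clean control. The algebra cannot say how often c departs from 1, and evidence on that is sparse, so measure it in your cells.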